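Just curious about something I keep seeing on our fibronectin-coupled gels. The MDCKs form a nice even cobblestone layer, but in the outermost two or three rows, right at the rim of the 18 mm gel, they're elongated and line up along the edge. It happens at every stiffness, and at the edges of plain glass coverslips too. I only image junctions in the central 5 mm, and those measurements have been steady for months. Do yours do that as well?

That's normal for MDCKs, and for epithelial sheets generally when they meet a boundary. Cells in the middle have neighbours pulling on every side, so they settle into cobblestones. Those at the rim have nowhere further to spread, and tension runs mainly along the edge, often through an actomyosin cable linking one cell to the next. They stretch in that direction, and the effect fades over a few rows. Seeing it at every stiffness and on plain glass fits that geometric explanation well.

It's no concern for your measurements. Your central 5 mm is 6.5 mm from the rim, which is hundreds of cell widths, and months of steady numbers back that up. I'd carry on exactly as you are.

If you're curious and have a spare stained with phalloidin, pan out to the rim, where you may well see actin bundles running parallel to the edge.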